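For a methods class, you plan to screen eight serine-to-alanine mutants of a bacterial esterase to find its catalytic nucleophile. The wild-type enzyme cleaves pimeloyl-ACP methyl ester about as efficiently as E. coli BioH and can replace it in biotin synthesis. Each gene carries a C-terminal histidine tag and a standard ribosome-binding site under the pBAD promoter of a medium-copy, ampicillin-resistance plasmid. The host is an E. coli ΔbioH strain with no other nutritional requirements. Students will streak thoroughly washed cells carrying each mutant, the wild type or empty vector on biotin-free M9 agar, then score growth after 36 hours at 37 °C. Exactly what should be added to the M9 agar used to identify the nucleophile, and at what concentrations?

The obvious recipe includes arabinose to induce pBAD. However, growth reports only whether cells make enough biotin, and they need very little, so even a crippled enzyme might suffice when abundant.

Assume that a cell needs 1,000 biotin molecules per 5,000-second generation, or 1,000/5,000 = 0.2 per second. Assume also that the wild type turns over once per second in the cell and that losing the nucleophile slows it 10,000-fold, since the remaining active site can still assist attack by water. At an assumed 10,000 induced copies, that mutant supplies 10,000/10,000 = 1 precursor per second, enough to grow. These rough values cannot establish that induction would rescue it, but they make that a real risk.

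Could omitting arabinose starve the wild type instead? Uninduced pBAD leaks slightly, and this construct has multiple copies and a standard ribosome-binding site. An assumed ten enzymes per cell would supply 10 × 1 = 10 precursors per second, against 10/10,000 = 0.001 for the mutant. These remain on opposite sides of the required 0.2 even with severalfold errors.

Glucose would repress that useful leak and could make partly active mutants look dead, so glycerol is the better carbon source. Thorough washing limits biotin carryover, and the empty vector will reveal any growth on internal stores. The host needs no amino acids or vitamins, and complex supplements could introduce biotin.

Add 0.4% (v/v) glycerol and 100 µg/mL ampicillin to M9 agar containing the usual 2 mM MgSO₄ and 0.1 mM CaCl₂, with no arabinose, glucose or biotin. The wild type and mutants of dispensable serines should grow, while the nucleophile mutant should resemble the empty vector. This outcome is likely, although basal expression is unmeasured. If several mutants fail, check their soluble protein by anti-histidine blot of induced cultures before assigning the nucleophile, because misfolding could also prevent growth.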